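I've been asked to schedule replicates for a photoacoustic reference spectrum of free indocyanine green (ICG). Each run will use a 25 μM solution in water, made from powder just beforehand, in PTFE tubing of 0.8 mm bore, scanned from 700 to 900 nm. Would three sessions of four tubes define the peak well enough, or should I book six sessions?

Most people would worry about the dye deteriorating between sessions, but every solution will be fresh.

What bothers me is that every replicate puts a little solute against a lot of surface. Apparatus can withdraw molecules from solution, and repetition just reproduces that bias. Chromatographers meet this when an acidic peptide stays behind in their system, so that even carefully duplicated standards can read low.

My surface is the PTFE, and the dye that it captures still gives signal. Aqueous ICG adsorbs there and seems to aggregate, so I expect a ring, two bands of more similar height, and a peak around 800 instead of 780 nm. Six sessions would give me a very precise spectrum of dye in the wrong state.

I'll book one pilot first, with four identical tubes holding dye, water, and absorbance-matched copper and nickel sulfate. I'll inspect cross-sections before averaging, calibrate on copper, and check nickel against its cuvette curve. If only ICG is ringed and shifted, I'll try another tube material. Replicates can wait until the dye gives a filled disc and matches its own cuvette spectrum.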